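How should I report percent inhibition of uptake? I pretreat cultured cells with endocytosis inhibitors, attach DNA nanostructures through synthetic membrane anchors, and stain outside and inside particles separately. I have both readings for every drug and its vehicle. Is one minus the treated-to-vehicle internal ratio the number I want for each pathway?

Internal signal depends on attachment as well as entry, and inhibitor pretreatment can reduce attachment even with synthetic anchors. Expect both readings to drop, so your formula may exaggerate the block.

After background subtraction, compute S = treated surface/vehicle surface and I = treated internal/vehicle internal. If they are similar, poorer binding could explain everything. If I is much smaller, entry is probably impaired. Since I/S is only approximate, confirm that treated cells lie below an internal-versus-surface curve made by titrating particles without drug. Evidence across systems is thin, so let your own surface readings decide.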